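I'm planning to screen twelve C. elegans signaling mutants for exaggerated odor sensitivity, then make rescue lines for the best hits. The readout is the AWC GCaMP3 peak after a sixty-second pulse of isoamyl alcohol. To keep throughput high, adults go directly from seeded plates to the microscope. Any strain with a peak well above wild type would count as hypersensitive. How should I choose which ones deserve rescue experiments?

Image every strain both fed and starved before choosing any for rescue. With your present handling, the wild-type reference will probably be flat, since recent feeding can shut down the detectable removal response. A mutant that merely ignores feeding state would then look extraordinarily sensitive. Worms lacking CMK-1, for instance, respond robustly in either state.

Reports from different labs are mixed, so first verify the effect in your wild type. Test separate batches after 0, 15, 30, 60 and 120 minutes without food, and take the earliest point with consistent responses. Apply that interval, including loading time, to all starved groups.

Collect at least ten animals per strain and state, with buffer-only switches and starved wild types in each session. Plot individual peaks of (F − F₀)/F₀, using one baseline window throughout.

Then sort the hits. Strains that exceed wild type only when fed are candidates for lost feeding-state control. Those that also exceed responding, starved wild types are better sensitivity candidates, and merit a dilution series before you build rescue lines.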